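Someone examining a skin scraping for scabies naturally assumes that a mite will look like a mite. But blades cut mites apart, and hatching breaks eggshells. A reader looking for whole specimens can scan the entire slide and dismiss the pieces as debris. A search tuned to one form of a thing records its other forms as absent.

**Exercise**

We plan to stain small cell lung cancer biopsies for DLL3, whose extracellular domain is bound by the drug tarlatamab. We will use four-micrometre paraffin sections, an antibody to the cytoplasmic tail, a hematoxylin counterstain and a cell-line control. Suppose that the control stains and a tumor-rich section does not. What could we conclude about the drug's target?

**Solution**

The antibody, like the slide reader, accepts only one appearance, and DLL3 with a changed tail would be passed over like a broken mite. We could wrongly call a treatable tumor target-free. A reader can be retrained, however, whereas an antibody needs a partner that recognizes something else.

In circulating tumor cells, limited evidence suggests that altered tail splicing can abolish staining while the tumor still responds to tarlatamab. In sections this is only a suspicion, but a cell line cannot exclude it.

Conclude only "cytoplasmic epitope not detected". Stain an adjacent section with an extracellular-domain antibody validated for paraffin, and sequence the tail-encoding part of the transcript alongside a positive control. Extracellular signal with altered splicing would point to a missed target. Two negative stains and little transcript would support low expression in that biopsy.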